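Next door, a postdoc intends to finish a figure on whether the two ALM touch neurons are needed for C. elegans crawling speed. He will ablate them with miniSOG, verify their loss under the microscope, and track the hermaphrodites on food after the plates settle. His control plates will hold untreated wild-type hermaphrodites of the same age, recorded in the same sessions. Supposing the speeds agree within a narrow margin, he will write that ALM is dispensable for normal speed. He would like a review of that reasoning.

The control plates hold untreated wild type, and that makes the reasoning sound. He is measuring ablated worms directly against normal crawling.

The trouble with miniSOG nulls arises when unilluminated carriers stand in for healthy animals. Worms expressing it in touch neurons can crawl poorly in the dark, so treated and control groups could share a defect. The support for this is one strain, with mixed results between labs, and anyone relying on dark carriers should check them against transgene-free siblings and wild type.

His controls cannot share that defect. They contain no miniSOG to impair neurons or absorb stray light, and they have neither the array, its marker nor the transgenic line's background. Any such burden would fall on the ablated group alone and pull its speed below the control. Agreement would mean that worms verified to lack ALM still crawl at wild-type speed.

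He should run the comparison as planned and, given that close agreement, state that ALM is dispensable for normal crawling speed on food.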